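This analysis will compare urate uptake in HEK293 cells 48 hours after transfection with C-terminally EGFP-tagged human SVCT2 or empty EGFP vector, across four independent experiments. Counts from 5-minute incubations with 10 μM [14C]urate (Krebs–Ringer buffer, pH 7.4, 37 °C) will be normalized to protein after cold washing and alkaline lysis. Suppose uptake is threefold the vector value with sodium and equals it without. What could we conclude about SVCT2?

We would conclude that human SVCT2 supports sodium-dependent urate uptake in HEK293 cells. The vector cells account for endogenous transport and the effects of transfection, so the SVCT2-dependent component is about twice background. Its disappearance without sodium fits the transporter's known sodium coupling and argues against leaky membranes or nonspecific binding.

The EGFP tag could alter surface delivery or turnover, and therefore the size of the increase. To overturn the conclusion, however, a tag on the cytoplasmic tail would have to create a new substrate specificity at a binding site within the membrane, which is very unlikely. We will therefore report urate as an SVCT2 substrate at 10 μM and physiological pH.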